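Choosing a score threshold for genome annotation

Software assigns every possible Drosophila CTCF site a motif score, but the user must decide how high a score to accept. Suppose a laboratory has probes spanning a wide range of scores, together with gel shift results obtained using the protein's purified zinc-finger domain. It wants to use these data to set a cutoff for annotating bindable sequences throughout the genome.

The binding calls must be secured before any cutoff is fitted. The finger domain can fail on sequences that whole CTCF binds, so its negatives may make correct predictions look wrong and misplace the threshold. Treat them as unknown. Prepare intact, full-length GST-CTCF, which is obtainable in active form from E. coli, and rescreen the panel with tag-only and unrelated-DNA controls. Label specific shifts as positive. Reserve the negative label for probes unaffected across a protein titration that shifts an established site. Then choose the score that best separates these revised classes.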